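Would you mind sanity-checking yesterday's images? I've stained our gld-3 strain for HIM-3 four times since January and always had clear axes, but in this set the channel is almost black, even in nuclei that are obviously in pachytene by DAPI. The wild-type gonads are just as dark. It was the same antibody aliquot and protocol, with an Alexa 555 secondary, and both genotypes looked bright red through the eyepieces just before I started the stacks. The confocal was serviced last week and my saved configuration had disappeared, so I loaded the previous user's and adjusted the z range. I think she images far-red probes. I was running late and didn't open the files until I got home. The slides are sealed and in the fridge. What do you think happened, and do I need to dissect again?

You almost certainly imaged Alexa 555 with her far-red settings. Bright red through the eyepieces means the staining worked, so you shouldn't need to dissect again.

1. Check the file metadata. Excitation around 633 to 640 nm with detection above 650 nm would confirm it.
2. Let the slides warm up in the dark, then image wild type using the 561 or 543 nm laser, collecting roughly 570 to 620 nm. Loading the settings from one of your earlier HIM-3 files is easiest.
3. If the settings were right, or it's still dark, try a known bright slide and ask the facility to check the laser and detector after the service.

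Reimage both genotypes this week with identical settings, and export a backup of your configuration.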